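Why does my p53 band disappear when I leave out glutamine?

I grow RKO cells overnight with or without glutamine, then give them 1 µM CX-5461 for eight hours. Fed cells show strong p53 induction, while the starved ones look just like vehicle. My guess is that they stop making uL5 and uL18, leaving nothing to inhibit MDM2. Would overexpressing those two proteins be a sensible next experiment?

Most people would try restoring the ribosomal proteins first, but their synthesis continues without glutamine. The likelier trouble comes earlier: 1 µM CX-5461 can fail to reduce pre-rRNA in these conditions, so nothing triggers p53. Why this happens remains unsettled.

Hold off on cloning and run a dose series. Give cells 16 hours in zero or 4 mM glutamine, followed by eight hours of vehicle or 1, 2.5, 5 or 10 µM drug. If you can manage only one starved dose, make it 10 µM, which can bring back both responses. Treat that as a starting guess, since the evidence is narrow.

Alongside your blot, do RT-qPCR for the 5′ external transcribed spacer, comparing starved samples with starved vehicle and fed with fed. Use the smallest dose at which pre-rRNA drops and p53 climbs. Downstream experiments become worthwhile if pre-rRNA drops and p53 still stays put.

Should p53 return, check γH2AX, knock down uL5/uL18 and try separately titrated BMH-21, because CX-5461 can also raise p53 through topoisomerase II.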